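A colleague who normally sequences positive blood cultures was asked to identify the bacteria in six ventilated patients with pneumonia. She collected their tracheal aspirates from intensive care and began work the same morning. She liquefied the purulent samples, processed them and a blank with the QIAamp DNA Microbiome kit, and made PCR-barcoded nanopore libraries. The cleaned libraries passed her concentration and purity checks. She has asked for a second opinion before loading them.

Her preparation suits these specimens. The kit destroys human cells and digests their DNA before extracting the bacteria, and I would question that step in her everyday bottle work. Flagged broth is already rich in microbes, so depletion cannot usually even double the useful output, while it may introduce impurities that shorten pore life. Such broth is better extracted directly with an inhibitor-removal kit.

These aspirates went from bedside to bench with no growth step. Purulent secretions are packed with neutrophils, and human DNA commonly makes up well over nine tenths of the total. At a host fraction of 0.95, the ideal improvement is 1/(1−0.95), or twentyfold, which could decide whether an organism is detected at all. Her quality checks also give no reason to hold back any library.

She should load the pool as planned, monitor the pores, and filter out whatever human sequence remains. She should then interpret the species list alongside the blank and routine culture, since airway samples also carry colonising bacteria.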